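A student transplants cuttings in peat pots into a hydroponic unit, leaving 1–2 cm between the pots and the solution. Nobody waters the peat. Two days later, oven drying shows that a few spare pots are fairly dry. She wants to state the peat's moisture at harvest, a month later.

Can she reuse the early value?

No. Once roots cross, as few as three clinging together can wick up enough solution to hold peat above roughly 70% water by volume.

Will every pot be wet?

Not necessarily. Each plant may or may not form a bundle, and evidence for that figure is thin, so she must measure.

What should she do?

She should group undisturbed pots by absent, separate or bundled root connections, then report each group's count and percent water: 100 × grams lost on oven drying / pot volume in cubic centimetres.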